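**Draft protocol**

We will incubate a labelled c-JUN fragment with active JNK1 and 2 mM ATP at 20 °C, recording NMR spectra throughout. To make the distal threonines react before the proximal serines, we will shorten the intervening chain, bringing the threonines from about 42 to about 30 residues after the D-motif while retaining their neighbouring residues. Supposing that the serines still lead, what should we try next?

**Comments**

The draft changes a target's location while preserving its chemistry. Where the fast and slow members of a natural series differ in both, the series cannot show which matters, and moving a slow member may just relocate its slowness.

In c-JUN, the near sites are serines and the far ones threonines. Shortening the chain will probably gain little, and further trimming could waste rounds of cloning. From about 13 to 43 residues downstream, JNK1 can rank sites mainly by flanks and acceptor, preferring serine, with little regard to distance. Not every lab finds this, so treat the redesign as a test.

1. Keep one near and one far site within that range, and change the other acceptors to alanine. Do not move the unwanted leader upstream if it must finish, since reaction there is strongly suppressed.
2. Make the far site serine and the near site threonine, each followed by proline.
3. Match their flanks. Native flanks can outweigh the acceptors, so exchanging letters alone may give only partial reordering.
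4. Build a partner with just those acceptors exchanged. The serine should lead in both, though clean reversal is unproven.
5. Assign peaks with single alanine mutants, fit each site to 1 − exp(−kt), and check the rate ratio and completion in both constructs.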